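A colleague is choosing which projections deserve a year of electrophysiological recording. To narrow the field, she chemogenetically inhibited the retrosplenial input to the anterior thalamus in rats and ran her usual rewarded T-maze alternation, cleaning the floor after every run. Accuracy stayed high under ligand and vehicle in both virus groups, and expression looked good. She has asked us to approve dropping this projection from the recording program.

These scores cannot yet justify dropping it. Chemogenetic inhibition is incomplete, and a rat with weakened spatial memory may still avoid the arm whose scratches or joints it just encountered. Cleaning deals only with smell.

Before deciding, she should add sessions in which those features predict nothing. She needs a symmetrical, rotatable cross maze, with north blocked and the start at south. After the forced run, she should remove the rat and turn the apparatus 90° or 180°, varying angle and direction unpredictably. She then blocks the new north arm, releases from the new south arm, and rewards the side of the room not yet visited. The rats need at least four such sessions without drug before testing, so that novelty does not cause the errors.

Both groups should then receive ligand and vehicle on both versions, counterbalanced and with equal delays. If controls remain well above chance and inhibition impairs rotated performance, the projection stays on the shortlist. If nothing emerges, a Bayes factor will help separate real sparing from an inconclusive test.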